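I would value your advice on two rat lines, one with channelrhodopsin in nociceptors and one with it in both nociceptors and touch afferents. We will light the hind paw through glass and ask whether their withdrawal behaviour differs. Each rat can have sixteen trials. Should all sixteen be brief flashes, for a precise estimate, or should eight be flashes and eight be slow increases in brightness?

Repeating one stimulus sharpens your estimate for that stimulus alone. If groups differ in how they handle an input that develops over seconds, an instantaneous probe may barely register it, however often you repeat it.

In mice, comparable lines look fairly similar under flashes, but slow illumination makes the broadly expressing animals much less predictable. This may reflect touch fibres damping nociceptive signals once firing is less synchronised. For rats it is only a suspicion, but sixteen flashes could give you a precise and misleadingly small difference.

Split the trials, so that you test the light's time course directly. Borrow a linear 15 s ramp as a starting point, and pilot the peak in your rats, aiming for withdrawal at 1–2 s in the faster line. Apply it unchanged to both lines, counterbalancing the order with flashes. Calculate each rat's median latency and its coefficient of variation across the eight ramps. If the mouse pattern carries over, the lines should separate more under ramps, in typical latency, in variability or in both.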